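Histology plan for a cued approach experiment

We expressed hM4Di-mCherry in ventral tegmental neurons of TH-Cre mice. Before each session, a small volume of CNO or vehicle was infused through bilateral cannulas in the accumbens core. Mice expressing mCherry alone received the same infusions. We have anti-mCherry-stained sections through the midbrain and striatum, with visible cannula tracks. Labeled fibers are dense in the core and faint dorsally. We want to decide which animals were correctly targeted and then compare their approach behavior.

We will use the hM4Di-mCherry staining directly to verify targeting. Such staining can understate the affected projections when a systemic ligand inhibits cell bodies, because axons with undetectable receptor can then lose output too. Here CNO was delivered into the accumbens, where it acts on receptor-bearing terminals. Receptor location is therefore the measurement we need.

1. A scorer blind to behavior will confirm expression in ventral tegmental cell bodies and plot each cannula tip on an atlas.
2. The scorer will measure background-subtracted fiber fluorescence beneath each tip, using fixed imaging settings.
3. We will include mice whose tips both lie in the core among labeled fibers, applying criteria set before unblinding.
4. We will calculate each mouse's difference in approach between CNO and vehicle sessions, then compare these differences between receptor and control groups to account for effects of CNO itself.

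The report will show placements alongside receptor staining and describe the manipulation as targeting hM4Di-expressing terminals around the core infusion sites, with the usual allowance for drug spread.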